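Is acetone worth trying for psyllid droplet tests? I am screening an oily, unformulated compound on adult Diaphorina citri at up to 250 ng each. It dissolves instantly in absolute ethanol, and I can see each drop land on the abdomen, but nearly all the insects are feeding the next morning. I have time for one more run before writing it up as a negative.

Contact mortality reflects delivery as well as toxicity, and dissolving a compound does not guarantee delivery. Without surfactant, a lipophilic insecticide may do nothing at roughly ten times an otherwise lethal dose. Keep your ethanol and your doses for now. Prepare 0.01% (v/v) Tween-80 by diluting a 1% solution 1:100 in ethanol, and use it for the whole series, controls included. This has been established for few compounds, so repeat your original treatments and control in parallel. Activity only with Tween-80 means formulation was limiting. Try acetone if neither works.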